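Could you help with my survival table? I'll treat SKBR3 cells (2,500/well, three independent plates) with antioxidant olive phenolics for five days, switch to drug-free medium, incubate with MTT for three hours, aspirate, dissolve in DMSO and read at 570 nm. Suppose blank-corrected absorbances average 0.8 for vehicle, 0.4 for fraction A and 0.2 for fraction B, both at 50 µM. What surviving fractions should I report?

Let's follow the colour from its source. Living cells reduce MTT to formazan, but antioxidant phenolics can also reduce it directly, which would make survival look too high. Here we remove the treatment medium before adding MTT. If roughly 5% stays behind, we carry over at most about 2.5 µM, against MTT typically near a millimolar, and much of the phenolic will already have oxidised over five days. The amount held inside a few thousand cells is also tiny. That is unlikely to contribute much to readings of 0.2 or 0.4.

Next we ask what leaves the well. The medium change removes floating cells, most of which are dead and should be excluded anyway. The formazan then forms as insoluble crystals in and on the remaining cells, stays behind during gentle aspiration and dissolves in DMSO. SKBR3 cells can attach loosely, but we would have to lose half to three quarters of the viable cells or crystals, selectively from treated wells, to create these differences. That is unlikely with ordinary handling, and readings of 0.2 to 0.8 sit comfortably within the reader's range.

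Finally we ask what the ratio represents. The signal reflects the number of cells present and their reducing activity, so after five days it combines slower growth, death and any metabolic change per cell. That is the usual meaning of MTT survival. It leaves our arithmetic intact, although a halved signal does not mean that half the starting cells were killed.

So we divide by vehicle and report surviving fractions of 1.00 for vehicle, 0.50 for fraction A and 0.25 for fraction B, or 100%, 50% and 25%. We normalise each plate to its own vehicle, give the mean and standard deviation across the three plates, and label the column as survival relative to vehicle by MTT after five days at 50 µM.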